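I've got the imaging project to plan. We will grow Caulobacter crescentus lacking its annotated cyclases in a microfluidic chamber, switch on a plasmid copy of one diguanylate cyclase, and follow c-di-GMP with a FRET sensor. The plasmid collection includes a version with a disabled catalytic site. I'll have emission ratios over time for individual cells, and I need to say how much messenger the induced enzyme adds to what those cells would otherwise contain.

What the cells would otherwise contain is something I need an empty-vector chamber to show. My instinct is to use the disabled enzyme, but making that protein is a treatment too. In broth-grown Shigella flexneri with no intact cyclases, inducing a dead cyclase sends c-di-GMP below detection, although empty-vector cells hold roughly the wild-type amount. Nobody knows why. If my cells did likewise, I would count a fall in the control as a gain from the enzyme.

Different labs get different results, and the drop isn't established for Caulobacter or for chambers. I'll have to look for myself.

First, I'll load four sensor strains: the deletion background with empty vector, working cyclase or disabled cyclase, and wild type with empty vector. Medium, flow, inducer and illumination will match.

Second, I'll establish the lowest concentration the sensor can distinguish. A trace sitting on that floor gives me only a ceiling on the concentration. It can't show that a cell is empty or tell me how far the level fell.

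Third, I'll make three comparisons at matched times. Working minus empty is the net addition I'm after. Disabled minus empty is the effect of inactive protein. Working minus disabled tests whether catalysis matters. If I score swimming or stalk formation from the movies, those get both controls too, since a dead cyclase can affect a phenotype.

Fourth, I'll check the pattern independently by LC-MS/MS, using cultures grown as similarly as I can manage.

Then I'll choose the reference. Where the control traces overlap within the sensor's range, either will do. Where both are on the floor, I'll state the limit and make no claim that they are equal. Where they separate, both go in the figure and I calculate the addition from the empty-vector trace.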